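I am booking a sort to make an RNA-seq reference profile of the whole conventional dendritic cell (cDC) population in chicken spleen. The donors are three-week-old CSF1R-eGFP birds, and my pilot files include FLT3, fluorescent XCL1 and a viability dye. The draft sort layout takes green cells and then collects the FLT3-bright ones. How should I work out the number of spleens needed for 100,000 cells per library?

Fix the layout before estimating yield, or your reference will omit roughly a fifth of cDCs. These have normal surface CSF1R but little or no eGFP. Regate all live singlets on FLT3 against XCL1 binding, which detects XCR1, and sort the FLT3-high XCR1-positive cluster. Record eGFP only afterwards, bird by bird, since that fraction is loosely established.

Available cDCs per spleen equal (cluster events ÷ live singlet events) × viable cells recovered. Multiply by your expected sort recovery, divide 100,000 by the result and round up to get spleens per library.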